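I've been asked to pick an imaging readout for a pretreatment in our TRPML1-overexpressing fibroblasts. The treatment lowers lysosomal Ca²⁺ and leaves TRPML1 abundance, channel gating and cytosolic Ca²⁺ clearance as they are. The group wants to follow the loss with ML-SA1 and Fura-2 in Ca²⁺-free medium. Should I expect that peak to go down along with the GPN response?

The case I remember is an hour of 10 μM CCCP in overexpressing cells, where the agonist peak rises as the GPN response falls. For that to happen, something has to outweigh a loss of calcium, such as channels opening more readily or the cytosol clearing calcium more slowly.

Here I have the same number of channels, the same gating and the same clearance. Nothing is available to compensate, so less stored calcium means less signal from either probe. I'll expect both to fall and go ahead with the ML-SA1 assay as requested.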